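A damaged malaria parasite lying dormant in a cultured liver cell still gets counted until it is cleared away. At drug doses that harm the liver cells, counts often rebound, possibly because clearance needs a healthy host. A useful compound then looks inactive.

In cholera bacteria, the gene hutA serves as a gauge of iron shortage. Removing the cells' export pumps raises it even in rich medium, because a stress response also controls it. In both cases, the intervention reaches the readout by a route of its own.

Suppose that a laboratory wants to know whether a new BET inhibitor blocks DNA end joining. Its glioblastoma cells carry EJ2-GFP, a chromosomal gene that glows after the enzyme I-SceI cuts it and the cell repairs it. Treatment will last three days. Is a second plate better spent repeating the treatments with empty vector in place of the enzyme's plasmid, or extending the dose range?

The glow, like the parasite count and the iron gauge, comes from the very cells being disturbed. One BET inhibitor, birabresib, can light up this reporter without the enzyme, for reasons still unproven. Whether the new one does is only a suspicion, but added glow could make real inhibition vanish.

Choose the empty vector, matching dose and duration, and do so for every drug and reporter. If the drug appreciably raises fluorescence there, withhold judgement and remeasure with pre-cut, non-replicating plasmids, reading at 24 hours alongside intact copies that correct for changes in expression.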